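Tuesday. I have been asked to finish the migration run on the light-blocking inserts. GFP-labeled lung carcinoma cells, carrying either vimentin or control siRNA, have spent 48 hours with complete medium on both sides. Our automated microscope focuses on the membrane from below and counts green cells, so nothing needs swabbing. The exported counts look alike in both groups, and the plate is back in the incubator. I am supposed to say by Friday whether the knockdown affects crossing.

These numbers come from cells that crossed and were still hanging on when photographed. Over two days in serum, others may have dropped below the focal plane, and vimentin knockdown could increase that group without changing the membrane count. So I need those lower wells. I will image their floors, pellet the medium to count viable floaters, and scale each surface's mean field count by surface area over field area. Then I will compare underside, lower-well, and summed totals, checking division and survival before I attribute any difference to crossing.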